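A microbiologist would naturally assume that a Campylobacter mutant which clumps and settles like its parent has normal flagella. Yet cells with partly impaired flagella can settle normally in saline. A trace of detergent exposes the difference, possibly by weakening adhesion. An easy test can give full marks to damaged machinery.

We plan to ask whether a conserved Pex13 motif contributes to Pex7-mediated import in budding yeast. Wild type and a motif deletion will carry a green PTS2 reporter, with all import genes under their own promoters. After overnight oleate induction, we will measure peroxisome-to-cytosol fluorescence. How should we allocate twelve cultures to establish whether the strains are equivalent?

Equivalence here rests on one undemanding condition, and wherever capacity exceeds need, much can be lost before output falls. Native Pex7 is our saline: wild type imports normally with about a tenth as much. Replication could therefore lend precision to a false verdict of "dispensable".

Allocate three cultures to each strain at each of two Pex7 levels, native and reduced. Use a tetracycline-responsive riboswitch, starting with 250 µM tetracycline for the 16-hour induction. Confirm by immunoblot a similar, roughly tenfold reduction in both strains, and ease the repression if wild-type import fails. Look for a gap that opens when carrier is scarce. Also fractionate the native cultures, because Pex7 can be trapped in the organelle pellet while its cargo looks normal.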